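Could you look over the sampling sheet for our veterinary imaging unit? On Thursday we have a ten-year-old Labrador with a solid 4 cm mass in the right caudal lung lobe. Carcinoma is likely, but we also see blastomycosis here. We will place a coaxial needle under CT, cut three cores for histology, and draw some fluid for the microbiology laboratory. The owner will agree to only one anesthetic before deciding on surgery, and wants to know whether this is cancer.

I would make one change: give pathology part of that fluid as a cell block. Cores can sample only the inflammation beside a tumor, while suction may collect the cells they missed. The block is the weaker test alone, but it fails in different patients.

Fix your cores in 10% formalin. If the dog is stable, remove the gun, fit a 10 mL syringe to the introducer, and aspirate before withdrawing. No second puncture is needed. Keep the microbiology share sterile and unfixed, and warn that laboratory about possible Blastomyces. Put the rest in formalin for paraffin embedding, however good the cores look. Ask both laboratories for their minimum volumes beforehand.

Malignancy in either preparation counts as cancer. If both are negative and the mass remains suspicious, keep investigating, even if a fungus turns up.

In people, this may roughly halve missed cancers, but the evidence is limited and may not carry over to dogs. Log each specimen against the final diagnosis to see how often the block alone finds the tumor.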